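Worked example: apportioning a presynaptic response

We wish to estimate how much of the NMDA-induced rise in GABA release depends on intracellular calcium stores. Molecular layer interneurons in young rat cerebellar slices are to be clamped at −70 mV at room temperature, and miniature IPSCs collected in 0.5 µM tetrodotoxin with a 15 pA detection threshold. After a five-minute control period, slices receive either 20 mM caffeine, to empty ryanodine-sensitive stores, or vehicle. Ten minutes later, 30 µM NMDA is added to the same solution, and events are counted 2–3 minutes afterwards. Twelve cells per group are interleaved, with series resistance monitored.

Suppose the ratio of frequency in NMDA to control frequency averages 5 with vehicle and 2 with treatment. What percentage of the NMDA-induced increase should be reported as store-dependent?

Your arithmetic would be an increase of 4 with vehicle and 1 with caffeine, giving 75%. That requires a released vesicle to have the same chance of being counted throughout, so it is worth following one to the detector.

Release starts with NMDA receptor activation and calcium entry, perhaps amplified by stores. Caffeine at 20 mM should deplete those stores, but it also blocks adenosine receptors and phosphodiesterases, which can shift basal release. Your denominator was recorded before caffeine, so any shift is folded into the NMDA response. If basal frequency had doubled, a ratio of 2 would mean no NMDA response at all. If it had halved, NMDA would still be raising it fourfold.

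The released GABA must then open GABA-A receptors, and caffeine inhibits these at millimolar concentrations. At 20 mM, a substantial loss of amplitude, very roughly half, is plausible. Events originally between 15 and 30 pA would then fall below threshold, just as NMDA adds current noise. This loss affects only the treated numerator, so neither the vehicle group nor stable series resistance corrects it.

Explaining the whole difference would require losing 60% of events. That is a lot for these cells, whose miniatures are often large, but their amplitudes are broadly distributed and a smaller loss is likely. Losing just a quarter would make the true ratio 2.7 and the answer 58%, while losing 40% would make it about 42%.

I would not report a store-dependent percentage from these data. The 75% is an apparent suppression by caffeine, probably inflated by missed events. Repeat with ryanodine at a blocking concentration, or deplete stores with thapsigargin or cyclopiazonic acid. Take a fresh baseline in the drug just before NMDA, check that amplitude distributions and noise are comparable, and then compare the NMDA-induced increments.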